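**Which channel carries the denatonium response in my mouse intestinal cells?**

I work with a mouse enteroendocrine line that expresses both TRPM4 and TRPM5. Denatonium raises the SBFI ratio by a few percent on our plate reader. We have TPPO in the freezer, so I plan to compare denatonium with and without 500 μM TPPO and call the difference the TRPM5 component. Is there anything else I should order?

**Best answer**

Order siRNAs, because that difference includes whatever TPPO does by itself. In human HGT-1 cells, your dose lifts the SBFI signal about as much as 3 mM caffeine and roughly doubles the response when combined with it, although that response largely depends on TRPM5. Nicotine lowers the baseline, and 9-phenanthrol overlaps the dye's spectrum, so neither is an easy substitute.

Silence each channel separately, include mock and non-targeting controls, and confirm by qPCR. Give each group vehicle and denatonium, using six wells per condition in at least four independent runs. From the ratios, calculate response = R(denatonium)/R(vehicle) − 1, then inhibition = 1 − response(knockdown)/response(control). Consistent inhibition implicates the channel. Also confirm that sodium-free buffer abolishes the rise.

The TPPO evidence covers only one line at one high dose, so check your own cells by titrating it alone. If a dose leaves the baseline flat, compare combination minus TPPO with denatonium minus vehicle. Otherwise, trust the knockdown, since subtraction may not uncover the block.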